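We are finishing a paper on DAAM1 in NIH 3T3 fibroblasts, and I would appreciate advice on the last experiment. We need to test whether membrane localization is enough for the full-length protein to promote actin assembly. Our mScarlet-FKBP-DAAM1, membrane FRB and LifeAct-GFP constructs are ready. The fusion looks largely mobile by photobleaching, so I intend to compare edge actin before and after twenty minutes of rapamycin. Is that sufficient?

Probably not. Despite looking mobile after bleaching, DAAM1 can recruit very poorly, apparently because the actin network holds on to it. Day-long rapamycin helps but harms the cells.

Confirm the problem by checking that rapamycin shifts a separately colored free FKBP but leaves DAAM1 behind. Then, in fresh cells with a recorded baseline, release DAAM1 by including 500 nM latrunculin A with your 1 µM rapamycin. Allow roughly 15–20 minutes, checking every minute for short-lived actin nodes and mScarlet at the membrane. As soon as you have both, clear the latrunculin with three changes of warm 1 µM rapamycin medium in about three minutes. Keep the camera running, because actin reappears almost at once.

Measure the outer 1 µm and the interior individually. Expect the edge to brighten while the center stays depleted. Cells pulsed without rapamycin should instead rebuild their internal network from asters. This has been examined in few cells, so replicate it, describe it as a recovery assay, and test an assembly-defective mutant before attributing polymerization to DAAM1 itself.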